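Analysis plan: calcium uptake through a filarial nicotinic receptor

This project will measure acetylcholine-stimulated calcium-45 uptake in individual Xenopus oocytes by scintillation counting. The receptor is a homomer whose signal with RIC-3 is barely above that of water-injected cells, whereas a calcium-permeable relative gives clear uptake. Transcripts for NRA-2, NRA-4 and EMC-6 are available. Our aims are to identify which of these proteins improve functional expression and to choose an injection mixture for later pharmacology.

Accessory protein effects in oocytes are not additive, and individually useful helpers can leave a receptor nearly silent when pooled. Uptake depends on functional channels, so we will not reject any candidate because a mixture containing it fails.

The primary comparisons will set receptor plus RIC-3 against that baseline with exactly one added protein. NRA-2 and NRA-4 will count as separate candidates. All groups, including the positive control, will be assayed together on day three. The outcome will be mean counts with acetylcholine minus mean counts without it, and each difference from baseline will be reported with a confidence interval.

The leading addition will be retested in an independent batch and then extended by one protein at a time, with unrelated cRNA equalising total RNA. A combination will be selected only if it reproducibly exceeds the best single addition. Exceeding the baseline will not suffice. Should no single protein help, we will assay pairs.

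The rationale comes from limited electrophysiological evidence, and uptake may miss weak rescue, so we will check the ranking by voltage clamp.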